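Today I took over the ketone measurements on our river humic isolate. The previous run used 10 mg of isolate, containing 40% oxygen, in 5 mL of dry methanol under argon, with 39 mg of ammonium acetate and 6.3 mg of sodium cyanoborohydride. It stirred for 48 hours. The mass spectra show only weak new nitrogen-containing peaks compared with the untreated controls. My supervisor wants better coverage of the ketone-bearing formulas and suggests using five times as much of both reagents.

The usual answer to weak labeling is more reagent, which fails if the dose is already past its optimum. With natural organic matter, that can happen by about 50 equivalents of ammonium and 10 of hydride per sample oxygen, where the signal may be only half its best. Overdosed and underdosed spectra look alike, so I need the arithmetic.

This vial held 10 mg of isolate, giving 10 × 0.40 / 16 = 0.25 mmol of oxygen. It received 0.5 mmol of ammonium acetate and 0.1 mmol of cyanoborohydride. That is just 2/0.4 equivalents, an underdose, and a fivefold increase only brings it to the normal starting point of 10/2. My supervisor's suggestion is right.

I will add 193 mg of ammonium acetate, wait 30 minutes, add 31 mg of cyanoborohydride, and stir for 48 hours beside fresh reagent-free controls. After evaporation, I will acidify to pH 2 in the fume hood, since hydrogen cyanide can evolve, and then extract and measure as usual.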